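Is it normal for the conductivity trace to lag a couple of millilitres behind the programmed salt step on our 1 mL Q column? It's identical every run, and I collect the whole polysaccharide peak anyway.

Yes, that is normal. The programmed trace shows when the pumps change the buffer proportions, whereas the conductivity cell only sees the new buffer after it has passed through the mixer, tubing and column. The column accounts for nearly 1 mL and the rest can easily add another millilitre or more. A lag that is identical every run is just what that fixed volume should produce, and since you collect the whole peak, you don't need to change anything.

If you ever report the salt concentration at which the polysaccharide elutes, take it from the measured conductivity. Just keep each step long enough for that trace to level off, usually about five column volumes, so that the peak finishes before the next step arrives.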